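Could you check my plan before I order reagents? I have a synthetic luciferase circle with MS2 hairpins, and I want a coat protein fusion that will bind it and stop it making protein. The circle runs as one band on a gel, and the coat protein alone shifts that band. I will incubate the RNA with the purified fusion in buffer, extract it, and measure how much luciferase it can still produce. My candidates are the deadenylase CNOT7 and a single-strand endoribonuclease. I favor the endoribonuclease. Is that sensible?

Yes, use the endoribonuclease. Choosing by catalytic substrate misleads inside mammalian cells, where tethered CNOT7 can strongly repress circles, possibly by recruiting other machinery. Your reaction contains only purified protein and RNA, and you remove the protein before translation. There is nothing to recruit, and a deadenylase has no tail to shorten.

Titrate the endoribonuclease fusion, follow loss of the intact circle on a denaturing gel, and divide luciferase output by that from RNA incubated with coat protein alone. Include a hairpin-free circle to find a dose at which cutting remains selective.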